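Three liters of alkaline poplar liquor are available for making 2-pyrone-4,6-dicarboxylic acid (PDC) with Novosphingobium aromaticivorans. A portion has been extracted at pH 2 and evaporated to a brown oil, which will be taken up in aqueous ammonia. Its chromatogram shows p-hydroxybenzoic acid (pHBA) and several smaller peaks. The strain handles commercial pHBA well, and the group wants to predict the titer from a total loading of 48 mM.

Such an oil forms because low pH makes many acids extractable together. Every one then takes up ammonia, whether or not it appears on the chromatogram. Call the resulting molar ratio of ammonium to pHBA R. Adding the contribution from pH control, provisionally 0.6 per pHBA, gives:

Final ammonium ≈ (R + 0.6) × pHBA loading.

With R near four, 48 mM implies about 220 mM ammonium. Conversion begins to suffer around 100 mM, so commercial substrate is a poor predictor. With R near one, the total falls below 80 mM.

To get there, extract the remaining liquor twice at pH 5.5 with equal volumes of ethyl acetate, checking recovery. Wash the pHBA out of the solvent with repeated portions of plain water, concentrate to about 75 mM, neutralize with ammonia and measure R. Supply glucose and feed stepwise, keeping reactor pHBA under 20 mM.

Nearly one PDC per pHBA is then plausible. Support is thin and organic inhibitors may contribute, so verify both yield and base consumption.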